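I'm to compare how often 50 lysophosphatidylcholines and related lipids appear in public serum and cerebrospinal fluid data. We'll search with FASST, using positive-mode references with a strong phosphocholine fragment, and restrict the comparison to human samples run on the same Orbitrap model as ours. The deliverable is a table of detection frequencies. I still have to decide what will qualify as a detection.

A bias towards instruments like ours would be the standard worry, but both fluids are limited to the same model.

That leaves the temptation to accept a number computed from thinned-out data. Thinning probably takes away the very peaks that would reveal two spectra as different, leaving a high score for a partial likeness. My references put much of their intensity into one widely shared ion, so partial likenesses should be plentiful. Both frequencies could come out far too high, and unequal inflation could manufacture a difference between the fluids.

A FASST hit will therefore be a nomination, and a detection will require a passing score on the raw spectrum. I'll fetch the original for every hit and calculate the cosine over all its peaks, matched within 0.02 Da. It must exceed 0.7, provisionally with three matched ions, and I'll examine two-ion cases myself. Unretrievable scans get set aside. I'll track losses lipid by lipid, with no blanket correction, and build the table from samples that still have a match.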